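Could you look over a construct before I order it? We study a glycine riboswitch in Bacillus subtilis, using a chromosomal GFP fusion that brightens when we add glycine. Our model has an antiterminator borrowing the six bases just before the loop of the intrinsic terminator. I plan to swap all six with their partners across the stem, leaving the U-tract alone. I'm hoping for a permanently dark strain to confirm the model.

Six swaps beside the loop could leave your strain bright. As few as four there can weaken a terminator despite unchanged pairing, GC content and U-tract. That number rests on one terminator, so find your own limit.

Swap one pair, then two, then three and onward, separately from each end of the shared stretch. Build every version, including wild type, again without the aptamer and the antiterminator's upstream strand. Keep mutants whose shortened reporter stays about as dark as wild type's. Among those, trust the smallest whose full switch stays off with and without glycine.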